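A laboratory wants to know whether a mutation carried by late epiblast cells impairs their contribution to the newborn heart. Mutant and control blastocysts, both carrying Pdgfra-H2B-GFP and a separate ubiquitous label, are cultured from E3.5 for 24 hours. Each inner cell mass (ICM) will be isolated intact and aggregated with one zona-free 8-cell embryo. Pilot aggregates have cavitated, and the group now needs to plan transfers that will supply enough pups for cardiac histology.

The supply of pups depends chiefly on how each pair is assembled. Place the ICM's primitive endoderm (PE) against the host blastomeres, with its epiblast facing away. A late ICM cannot make trophectoderm and must be enclosed by the host. PE left facing outward remains on the surface where trophectoderm belongs. Such embryos cavitate and can implant, but fail before term. Random pairing therefore wastes embryos and causes losses that could be blamed on the mutation.

After immunosurgery, find the GFP-positive layer under a fluorescence stereomicroscope. The ubiquitous label cannot distinguish the faces. In M2 containing 300 µg/ml phytohaemagglutinin, keep the partners apart until that layer points at the host, then nudge them together. Rinse in M2, culture in KSOM under oil, and recheck orientation in the well. After about 24 hours, transfer to the oviducts of day-one pseudopregnant recipients.

Before committing recipients, culture a pilot of both genotypes for 48 hours and confirm that continuous CDX2-positive trophectoderm encloses all donor cells. Even with correct assembly, budget for only a minority of transferred embryos to reach term.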